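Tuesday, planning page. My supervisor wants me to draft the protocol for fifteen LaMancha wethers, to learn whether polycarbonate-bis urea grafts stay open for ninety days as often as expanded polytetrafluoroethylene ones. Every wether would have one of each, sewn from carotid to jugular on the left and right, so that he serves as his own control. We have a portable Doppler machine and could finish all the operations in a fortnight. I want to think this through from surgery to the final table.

Some goats with these grafts on both sides of the neck develop narrowing of both jugular veins and brain swelling within about four weeks, and must be euthanized. The veins narrow near the graft junction with either material. My tidy pairing therefore stakes the whole wether, and a fortnight of surgery could commit all fifteen before I saw trouble. Not every lab gets the same result, so I'll start with a few of the fifteen and see what happens here.

First, the veterinarian and I will write down neurological humane endpoints.

Second, I'll scan both jugulars before each operation and weekly afterward, noting narrowing and flow.

Third, I'll arrange daily rounds for a swollen head, dullness, head pressing, unsteady gait, blindness or seizures. Each is an emergency. Poor drainage of the head is the probable cause of the swelling, but diverted arterial blood is another candidate, so a clear scan won't excuse anyone from rounds.

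Fourth, if a wether dies early, I'll have his brain, jugulars and graft junctions examined. Both his grafts will go into the final table, because a table of survivors could flatter the materials.

Then comes the decision that matters most. If both veins narrow in any animal, or neurological signs appear, I'll get the veterinarian at once, even with excellent graft flow. For the wethers still waiting, my first move would be a single graft each, with material and side drawn at random and the other jugular left intact. I'd lose the pairing and need twice the animals for the same number of grafts. Whether that protects them remains to be shown, so scans and rounds would continue. If two grafts proved unavoidable, I'd request n/(1 − p) animals to finish with about n, taking p as our own fraction lost.

If the first group stays well, with good drainage, comfortably beyond four weeks, I'll graft the rest on both sides and monitor them just as closely.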